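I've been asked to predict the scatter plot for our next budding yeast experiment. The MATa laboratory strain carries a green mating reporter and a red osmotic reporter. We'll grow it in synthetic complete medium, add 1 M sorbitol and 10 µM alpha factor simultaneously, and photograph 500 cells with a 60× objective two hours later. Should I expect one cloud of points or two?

What catches my eye is that each ingredient is routine, but I have no assurance about the pair. Once an exposure goes past what cells are known to tolerate, some may drop out, and their silence looks like a biological decision. I'm reminded of cerebellar interneurons given a virally encoded calcium indicator. They brighten within days, yet can die, for reasons unknown, before the customary three-week wait ends. Being standard doesn't make a protocol survivable.

Here the vulnerable cells are the very ones I'm plotting. Dead yeast make no more green protein and can acquire spurious red fluorescence. So I may well see two clouds, one double-positive and one red-only, and be tempted to call the pathways mutually exclusive, although survivors can activate both.

I couldn't have reasoned out the size: about a third die under these conditions, compared with around 6% when the osmolyte is 0.75 M KCl. That gap is unexplained. I'll propose KCl, with 0.01% methylene blue counts for untreated, single and combined conditions. I'll put reporter-free cells through the same treatment, remove dead cells without reference to either colour, and state the fraction removed beside the plot.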